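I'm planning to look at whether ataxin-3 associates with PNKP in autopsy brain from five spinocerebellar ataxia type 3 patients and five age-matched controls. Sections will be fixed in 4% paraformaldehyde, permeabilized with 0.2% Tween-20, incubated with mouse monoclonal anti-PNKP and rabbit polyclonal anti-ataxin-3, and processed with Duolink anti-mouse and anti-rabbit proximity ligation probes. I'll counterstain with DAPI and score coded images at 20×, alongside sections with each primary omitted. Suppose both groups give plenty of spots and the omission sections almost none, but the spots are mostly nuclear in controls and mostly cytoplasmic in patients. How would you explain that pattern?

If this pattern were misleading you, the weak step would be what the two primaries bind when both are present. Omitting one tests the probes and reveals autofluorescence such as lipofuscin, but it cannot expose off-target binding or chance neighbours, since ligation only requires epitopes within roughly 40 nm.

To explain your result, though, that background would have to change compartment with disease. A fixed cross-reactivity should look broadly similar in both groups. Chance encounters that simply follow ataxin-3 abundance also fit poorly, because normal ataxin-3 is plentiful in the cytoplasm, while the expanded protein tends to accumulate in nuclei. That would push the spots in the opposite direction. Chance proximity could contribute if PNKP itself has moved, but that would still be a real redistribution.

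The other thing omission cannot reveal is unequal tissue condition. Postmortem leakage of nuclear proteins, or poor nuclear access after mild Tween permeabilization, could favour cytoplasmic spots. However, the nuclear signal in controls shows that the protocol reaches nuclei, and poor access alone would remove spots without creating plentiful cytoplasmic ones. Leakage would have to affect the patients fairly consistently and spare the controls, which is unlikely unless postmortem intervals or storage differ systematically. Your case records should show that.

I would read the pattern as ataxin-3 and PNKP lying close together in both groups, with that associated pool shifted towards the cytoplasm in SCA3. The likeliest explanation is that expanded ataxin-3 retains some PNKP outside the nucleus, possibly in aggregates, which could leave less available for nuclear DNA repair. Proximity alone does not establish direct binding or impaired repair, and the antibody probably sees both ataxin-3 alleles. Count nuclear and cytoplasmic spots per cell separately, and stain adjacent sections for PNKP alone to see whether its nuclear pool is actually depleted.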